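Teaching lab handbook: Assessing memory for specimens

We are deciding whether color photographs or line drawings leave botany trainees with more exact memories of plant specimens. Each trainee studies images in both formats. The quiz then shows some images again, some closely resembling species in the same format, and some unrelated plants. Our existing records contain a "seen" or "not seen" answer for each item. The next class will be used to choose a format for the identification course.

Most people would first count the lookalikes marked "not seen" and choose the format with the higher total. However, that rewards both the trainee who spots a different leaf margin and the trainee who never recalls the studied plant. A forgettable format can therefore appear more precise. Closer matching of the lookalikes or adding confidence ratings will not resolve this.

1. Give three choices. "Old" means the identical image, "similar" means one resembling a studied image, and "new" means completely new. This matters most, because it gives noticing a difference its own answer.
2. Read everyone the same definitions. Results depend on how trainees understand "similar."
3. Include unrelated plants in both formats. Drawings might all seem somewhat alike, so each format needs its own baseline.
4. For each trainee and format, calculate P(similar | lookalike) − P(similar | unrelated). The subtraction corrects for a general readiness to answer "similar." Compare formats with a paired test, and base the course decision on this score.
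5. Calculate P(old | repeat) − P(old | unrelated) separately. Formats can be equally recognizable while differing in remembered detail.
6. Record P(new | lookalike) − P(new | repeat) only for continuity with past quizzes. Expect it to be much lower with three choices. It may rank the formats in the opposite order, and it should not count as success.
7. Tabulate every response for every item type, to see where the weaker format loses its "similar" answers. Lookalikes called "old" suggest confusion, while those called "new" suggest that the original was not retrieved.
8. Check other differences between the image sets before crediting format. If one contains more striking plants, obtain independent ratings for all images and compare high- and low-rated halves within each format.
9. Try the quiz on a small group before the class. Support for this scoring comes from immediate scene memory in young adults and may not transfer to specimens. If repeats often draw "similar," trainees may be using it to mean "unsure," so clarify the instructions.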